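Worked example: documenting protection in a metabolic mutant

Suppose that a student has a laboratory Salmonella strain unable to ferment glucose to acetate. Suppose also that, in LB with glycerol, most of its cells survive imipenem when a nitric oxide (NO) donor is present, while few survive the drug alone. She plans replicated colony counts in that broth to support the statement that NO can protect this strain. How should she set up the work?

The choice of medium needs a second look when rich broth shows little or no protection. In one strain each of E. coli and Salmonella, an NO dose that hardly helps in rich broth is known to let most cells survive imipenem in minimal glucose medium. A general claim that NO does not protect therefore requires testing in both.

Here, most cells already survive with the donor in LB, as expected of Salmonella lacking acetate fermentation. The student claims only that protection exists, and no outcome in another medium could undo that. She can follow the ordinary procedure.

1. Grow independent cultures in LB with 4% glycerol to an OD600 of about 0.6, and dilute them about 50-fold into the same broth. Log-phase cells are needed because imipenem barely kills stationary-phase Salmonella.
2. Divide each culture into four arms: untreated, 750 µM spermine NONOate, 12.5 µg/ml imipenem, and both compounds.
3. Add two arms with the uncoupler CCCP at 50 µM, one with imipenem and one without. These provide a positive control for protection.
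4. Plate dilutions before treatment and after 2.5 hours. Divide each final count by its starting count to obtain the surviving fraction.
5. Inspect the controls. Troubleshoot if imipenem fails to kill or CCCP fails to protect, and reduce the donor dose if it kills by itself.
6. Compare the fraction surviving imipenem plus donor with the fraction surviving imipenem alone.

A clear, reproducible increase supports her statement, although it does not identify a mechanism. She should keep to her planned broth and report the result as protection of this strain in LB with 4% glycerol.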